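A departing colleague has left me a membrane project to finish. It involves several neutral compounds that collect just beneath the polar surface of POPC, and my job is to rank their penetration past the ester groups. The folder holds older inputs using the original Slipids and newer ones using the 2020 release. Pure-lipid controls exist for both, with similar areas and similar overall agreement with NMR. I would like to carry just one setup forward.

Can I treat these as interchangeable? An overall score blends regions, and the 2020 refit trades one against another. Its headgroup and glycerol improve while its sn-1 error grows severalfold. It also flattens the stagger between the esters, with no effect on area. That could shift the very landmark behind my ranking.

Once I've confirmed that the controls share their settings, they can answer two questions.

Does sn-1 sit deeper? I'll subtract its ester's mean distance to the midplane from that of sn-2 and estimate the error from time blocks. Lipid structure leads me to expect a clearly positive number.

Are the upper chains right? I'll redo the NMR comparison chain by chain, using S = ⟨3cos²θ − 1⟩/2 for each C–H bond's angle θ to the normal. I must keep the hydrogens separate, or I'll average away false splitting, which shows as a difference over 0.02 at sn-1 C2 or C3.

I expect to keep the original, with a caveat about glycerol contacts. I have no direct evidence that the ranking depends on the version, so I'll rerun the closest pair with both.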